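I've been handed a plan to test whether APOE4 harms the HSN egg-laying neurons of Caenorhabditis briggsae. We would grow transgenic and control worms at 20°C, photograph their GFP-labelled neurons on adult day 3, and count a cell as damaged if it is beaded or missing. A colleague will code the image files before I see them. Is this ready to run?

Scorer bias is the obvious worry, but coding the files deals with that. I'm less comfortable that harm counts only if it takes one particular course. Whenever a test requires a further event, real cases that stop short of it get filed as negatives. T cells screened for multiplication against a tumour can fail the screen yet kill that tumour, possibly because dividing takes additional stimulation.

Here the further event is disintegration. A malfunctioning neuron that stays whole would be called healthy, making APOE4 look milder than it is.

In C. elegans, beading and loss can follow APOE4 dysfunction by day 3, but unreliably, for unknown reasons. Unbroken proximal axons also acquire kinks, hooks and extra length. These look developmental, yet increase during adulthood and track egg-laying failure and its rescue by ptl-1 deletion. In C. briggsae I can only suspect as much, so we need a pilot.

I'll give every imaging group FUdR from mid-to-late L4 to prevent internal larvae, learn the normal routes from controls, and count departures at L4, day 1 and day 3. Beading and loss will be scored separately, with absent somas checked under Nomarski optics. I'll adopt the path score if it rises with age and ranks strains as internal hatching does in fertile siblings.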